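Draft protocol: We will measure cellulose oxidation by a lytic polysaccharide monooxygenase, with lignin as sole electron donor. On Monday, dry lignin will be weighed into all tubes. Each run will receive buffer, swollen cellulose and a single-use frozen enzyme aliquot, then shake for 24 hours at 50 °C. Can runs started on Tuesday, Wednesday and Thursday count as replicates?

Comments: Repeated thawing is no concern, since each aliquot is used once. The tubes do wait unequal times, which matters when their contents can react meanwhile. A warm day in buffer before enzyme addition can make lignin and cellulose yield less oxidized sugar, even with nothing removed. The reason is unknown and laboratories disagree, so any wet hold would need checking against fresh assembly.

Your lignin, however, waits dry and alone. Nothing is soaking, so the runs count as replicates.

1. Weigh all the lignin on Monday, allowing 10 mg per mL of reaction.
2. On each starting day, add buffer, cellulose and enzyme together, as drafted.
3. Stop each run after 24 hours and analyse the blank-corrected results together.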